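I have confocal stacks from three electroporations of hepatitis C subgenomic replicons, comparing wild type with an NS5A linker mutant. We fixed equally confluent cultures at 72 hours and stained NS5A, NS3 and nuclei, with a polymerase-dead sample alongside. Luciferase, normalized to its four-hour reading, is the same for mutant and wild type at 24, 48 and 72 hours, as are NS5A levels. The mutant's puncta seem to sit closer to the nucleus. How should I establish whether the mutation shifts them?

Compare the mutant directly with wild type, using the images you have. When a mutant replicates poorly, its staining may change simply because the cells contain less viral RNA and protein, and you then need equally impaired, unrelated mutants beside it. Your mutant has wild-type replication and protein levels at the imaging time, so wild type is already the right control.

1. Code the filenames so that the person analyzing them cannot tell the constructs apart.

2. Set the background threshold from each experiment's polymerase-dead sample, and apply the same detection settings to both replicating constructs.

3. Select NS5A-positive cells at random, taking a similar number from each sample. Decide beforehand to exclude dividing cells and those cut off by the image edge.

4. Outline each nucleus, detect the NS5A puncta, and calculate the shortest distance from each punctum to that outline. Record the median for each cell.

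5. Count the puncta in each cell as a separate readout, because their number and position can change independently.

6. Repeat both measurements for NS3 to see whether another replication protein moves too.

7. Average the cell values within each electroporation. Report the difference between mutant and wild type across the three experiments, with its confidence interval. Puncta from one cell are not independent replicates.

If distances are consistently shorter in the mutant, you can conclude that the substitution shifts NS5A toward the nucleus without a detectable replication defect. You need neither extra impaired mutants nor a plasmid experiment to support that statement. Localization findings vary among laboratories and may not carry over to other systems, so check that the shift appears in each of your repeats, and name the replicon and cell line when you report it.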